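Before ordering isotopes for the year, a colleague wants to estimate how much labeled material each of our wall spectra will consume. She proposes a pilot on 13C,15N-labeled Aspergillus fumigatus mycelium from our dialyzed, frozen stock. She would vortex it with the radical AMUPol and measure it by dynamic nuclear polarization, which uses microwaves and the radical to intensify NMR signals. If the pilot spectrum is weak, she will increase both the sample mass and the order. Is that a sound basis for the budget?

A budget drawn from that pilot would overstate the material needed, because it would blame weak signals on too little sample. Previously frozen, dialyzed A. fumigatus mycelium gets no enhancement from simple mixing with radical solution. Ground in that solution, it gives signals roughly thirty times stronger. Vortexing for longer does not close the gap.

She should change the pilot's preparation. Make up fresh 10 mM AMUPol in d8-glycerol/D2O/H2O at 60:30:10 by volume, add 50 µL to 5 mg of mycelium, and grind thoroughly for 10–15 minutes. Load 3 mg of the well-hydrated material into a 3.2 mm sapphire rotor, and measure near 105 K with magic-angle spinning at 8 kHz. These quantities work, although they are not necessarily the most economical.

To report the gain, she should divide the carbon cross-polarization intensity with microwaves by that without them, at otherwise equal settings. The wall sugars at 99–105 ppm suit this purpose because glycerol contributes nothing there.

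Base the isotope order on the signal-to-noise ratio of the ground sample.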